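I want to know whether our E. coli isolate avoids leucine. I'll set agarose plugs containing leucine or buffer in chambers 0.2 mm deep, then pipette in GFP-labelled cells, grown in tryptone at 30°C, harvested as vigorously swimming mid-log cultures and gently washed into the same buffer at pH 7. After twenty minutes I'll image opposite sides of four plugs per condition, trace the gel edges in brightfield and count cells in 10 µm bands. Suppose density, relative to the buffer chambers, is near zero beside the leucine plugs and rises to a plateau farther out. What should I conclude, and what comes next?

An empty zone beside leucine, absent beside buffer, is what avoidance should look like. Leucine will diffuse roughly a millimetre in twenty minutes, and vigorous swimmers have time to redistribute over hundreds of micrometres. The buffer plugs already account for the gel wall, agarose impurities and flow from pipetting, while tracing edges in brightfield keeps me from mistaking gel for empty liquid.

That leaves whatever else leucine brings with it. It carries almost no net charge at pH 7, so it should barely shift the buffer or dim GFP enough to hide cells. Twenty minutes is too short for growth differences to empty a region. If leucine slowed or poisoned the cells, they would tend to collect near the plug and remain visible, which is the opposite of my pattern. Oxygen depletion driven by leucine also seems unlikely, since E. coli generally cannot use it as fuel.

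A concentrated solute could move cells passively through density-driven or osmotic flow, which the buffer plug would not reproduce. I can't exclude some drift, but in a chamber only 0.2 mm deep it should be slow compared with swimming at around 20 µm per second. It would worry me with a thin gap in a poorly motile suspension. These cells should readily swim back into any space cleared that way, so near-total depletion is hard to explain without a behavioural response.

I'll conclude, with fair confidence, that the isolate avoids leucine at this loading, and report the profiles with each plug as one replicate, averaging its two sides. The zone's width won't give me a sensing threshold, because the gradient is still spreading, and it doesn't identify a receptor. The assay can go ahead as designed, and the natural follow-up is a leucine dilution series in the same chambers to see where the response fades.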